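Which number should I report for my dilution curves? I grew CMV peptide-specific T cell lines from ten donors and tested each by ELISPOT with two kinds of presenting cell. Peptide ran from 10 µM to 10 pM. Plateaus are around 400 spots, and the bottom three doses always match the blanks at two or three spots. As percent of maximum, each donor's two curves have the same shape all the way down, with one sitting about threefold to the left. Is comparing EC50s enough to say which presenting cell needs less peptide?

Yes, EC50 is the right summary for these data. What settles it is that your curves move sideways as a whole, including their lowest portions.

The time to distrust a midpoint is when a mixed line owes its extra sensitivity to a handful of clones. Those keep making spots at doses the others ignore, so the curve trails out to the left although its center barely budges. A series that stops at a few nanomolar can miss this, and the remedy is to go lower and compare where the responses finally disappear.

You have already followed yours into the blanks, with enough spots to see a few percent of the plateau, and neither condition trails out. With a parallel shift, the dose ratio at half of maximum is also the ratio at any other response level.

Go ahead and fit each curve, take the logarithm of its EC50, and run a paired test across the ten donors. Quote the fold difference with a confidence interval, and include the plots so that readers can see the shift.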